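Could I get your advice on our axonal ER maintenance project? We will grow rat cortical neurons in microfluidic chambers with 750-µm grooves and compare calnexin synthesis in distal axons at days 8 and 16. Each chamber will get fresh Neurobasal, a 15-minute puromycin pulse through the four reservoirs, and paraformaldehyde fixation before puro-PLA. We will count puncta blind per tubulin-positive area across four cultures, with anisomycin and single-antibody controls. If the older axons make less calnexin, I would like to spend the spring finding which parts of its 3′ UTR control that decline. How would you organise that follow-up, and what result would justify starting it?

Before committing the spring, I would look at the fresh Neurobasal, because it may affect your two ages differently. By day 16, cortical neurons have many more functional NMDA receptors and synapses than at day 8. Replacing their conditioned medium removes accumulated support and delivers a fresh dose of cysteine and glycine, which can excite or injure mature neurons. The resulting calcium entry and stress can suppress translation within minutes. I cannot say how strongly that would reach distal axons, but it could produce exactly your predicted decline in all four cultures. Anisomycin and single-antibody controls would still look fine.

I would also ask where an axonal punctum could have been made. Filling all four reservoirs labels the cell bodies, and crossing 750 µm in 15 minutes takes only 0.83 µm/s, within reach of fast transport. Somata make so much protein that a small exported fraction could matter. Anisomycin silences both sources, so an apparent decline in local synthesis could be a decline in delivery.

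Apply puromycin only to the axonal side, in its own conditioned medium, keeping that side at lower volume so that flow opposes leakage. Check that the cell bodies stay unlabelled. At both ages, label only the somatic side of sister chambers to measure how much signal crosses.

Start the follow-up if axon-only signal exceeds the anisomycin background, somata remain blank, and that signal falls by day 16 across the four cultures. Then compare the full calnexin 3′ UTR with a neutral one on a reporter under the same labelling, and move to deletions only if the decline depends on the calnexin UTR.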